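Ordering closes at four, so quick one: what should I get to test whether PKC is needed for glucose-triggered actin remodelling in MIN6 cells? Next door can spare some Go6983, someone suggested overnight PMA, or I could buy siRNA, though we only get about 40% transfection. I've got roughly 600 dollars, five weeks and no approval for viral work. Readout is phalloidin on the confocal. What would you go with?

Take the Go6983 and skip the siRNA. It acts quickly and covers most PKC isoforms, whereas 40% transfection leaves most cells untouched and you'd have to guess the isoform.

Before four, I'd order these, checking prices against your budget:

- Get a phospho-(Ser) PKC substrate antibody or a phospho-MARCKS antibody. A negative result means little unless you show that PKC was inhibited.
- Buy a small vial of sotrastaurin as a second inhibitor. It is fairly selective, although chemically related to Go6983, so agreement isn't fully independent evidence.
- Get nifedipine and diltiazem, both cheap. Glucose opens L-type calcium channels in MIN6, and Go6983 may inhibit these, which could falsely implicate PKC even with a convincing blot.
- Add PMA if you can't borrow it, and phalloidin if you're low.

For the first run, rest the cells for one to two hours in KRBH with 2.8 mM glucose, adding 1 µM Go6983 or sotrastaurin for the last 30 minutes. Switch to 2.8 or 20 mM glucose with drug still present, and fix in 4% methanol-free formaldehyde at 5, 15 and 30 minutes. Match DMSO at 0.1% or less. Include 100 nM PMA for 15 minutes, with and without inhibitor, and blot parallel wells to confirm the block.

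Run 5 µM nifedipine and 20 µM diltiazem in separate wells. If they and Go6983 all prevent remodelling, borrow Fluo-4 and check that your PKC inhibitors spare calcium entry evoked by 30 mM KCl before crediting PKC.

The other approaches have their place:

- Overnight PMA, at 200 to 500 nM, is a cheap cross-check by a different mechanism. It depletes conventional and novel PKCs but spares atypical ones, and can itself alter actin and secretion, so it needs its own low glucose control.
- siRNA becomes worthwhile once you have a candidate isoform. Cotransfect a fluorescent marker and score only marked cells against a similarly marked nontargeting control.

Spend week one confirming the glucose response and choosing a time point, weeks two and three on three independent repeats, and week four on PMA depletion, leaving one spare. Use low passage cells, since MIN6 lose glucose responsiveness, and measure cortical intensity blind with fixed confocal settings at a consistent height above the glass.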